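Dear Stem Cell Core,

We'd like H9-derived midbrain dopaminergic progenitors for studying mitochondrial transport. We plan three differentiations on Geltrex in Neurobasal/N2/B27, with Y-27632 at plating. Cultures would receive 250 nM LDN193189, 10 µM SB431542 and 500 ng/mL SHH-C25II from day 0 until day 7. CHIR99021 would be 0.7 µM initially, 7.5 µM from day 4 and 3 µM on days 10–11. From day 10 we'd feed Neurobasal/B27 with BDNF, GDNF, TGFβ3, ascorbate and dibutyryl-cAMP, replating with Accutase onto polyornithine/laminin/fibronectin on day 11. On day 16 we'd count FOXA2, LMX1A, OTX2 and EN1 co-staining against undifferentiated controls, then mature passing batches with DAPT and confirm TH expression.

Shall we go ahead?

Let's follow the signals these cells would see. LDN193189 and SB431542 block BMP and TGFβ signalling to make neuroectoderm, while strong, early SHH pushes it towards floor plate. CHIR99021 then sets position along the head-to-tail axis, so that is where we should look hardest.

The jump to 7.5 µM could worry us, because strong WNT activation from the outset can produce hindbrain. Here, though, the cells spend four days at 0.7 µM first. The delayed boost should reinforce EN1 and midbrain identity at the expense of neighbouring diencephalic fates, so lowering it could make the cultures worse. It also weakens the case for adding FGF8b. We should also ask whether stopping SHH on day 7 could leave EN1 low. That is a risk where WNT stays modest until late, because cells can express FOXA2, LMX1A and OTX2 before their midbrain identity is complete. Here, though, the boost begins on day 4 and overlaps with 500 ng/mL SHH. EN1 thus gets a strong early stimulus, and there is little reason to prolong Hedgehog treatment.

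Would we notice if a batch fell short anyway? The day 16 count includes EN1 alongside the other three markers, so cells with only a general floor-plate identity would not pass, and OTX2 argues against hindbrain. Undifferentiated H9 cells should lack the full combination, making them a suitable negative control. DAPT follows this check, so it should not cut patterning short, and TH is assessed only in batches that have passed.

I would go ahead as planned with the three differentiations, withdrawing SHH on day 7 and maturing the batches that pass on day 16.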